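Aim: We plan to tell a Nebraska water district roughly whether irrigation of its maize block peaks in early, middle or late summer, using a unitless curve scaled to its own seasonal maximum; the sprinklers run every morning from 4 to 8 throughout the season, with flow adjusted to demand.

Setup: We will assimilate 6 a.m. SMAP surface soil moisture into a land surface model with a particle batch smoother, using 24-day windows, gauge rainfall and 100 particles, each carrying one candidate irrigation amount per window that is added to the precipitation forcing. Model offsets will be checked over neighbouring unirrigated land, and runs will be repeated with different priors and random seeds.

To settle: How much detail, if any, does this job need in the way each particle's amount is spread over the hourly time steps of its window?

The 6 a.m. overpass falls halfway through the sprinkler run, so SMAP sees soil that has just received half the day's water. A particle that spreads its amount evenly delivers only a twelfth in those same two hours. That looks like a serious mismatch, but the even particle has also been watering all night, when little evaporates, and between 6 p.m. and 6 a.m. it too supplies half the daily amount. More of its water will have drained below the sensed layer, so we expect it to look somewhat too dry and the smoother to compensate by favouring larger amounts, although results on this effect differ between research groups.

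That would matter if we were reporting volumes. Because we divide by the seasonal maximum, any error that inflates all windows by a similar factor disappears. Even an unequal error is tolerable unless it lifts the wrong part of summer into first place.

The clearest way for that to happen would be a change in schedule, with watering before the overpass in one month and after it in another. Our sprinklers keep the same hours all season. They also run daily, so the satellite's irregular revisits cannot catch mostly watered days in one window and mostly dry days in the next. Only flow changes, and one amount per window represents that well enough for our purpose.

The error could still drift as the maize grows. Canopy closure reduces soil evaporation, and wetter soil drains faster, so the inflation will not be perfectly constant. Neither the unirrigated land nor new seeds and priors would reveal this, since the former has no sprinklers and the latter keep the same timing. We think such drift could swap two nearly equal windows, but is unlikely to displace a clear peak. With only four or five windows across the summer, a near tie would deserve a cautious report anyway.

We are fairly confident that this job needs no hourly detail, so we will spread each particle's amount evenly over its window. If the two highest windows are close and fall in different parts of summer, we will tell the district that the peak spans both.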